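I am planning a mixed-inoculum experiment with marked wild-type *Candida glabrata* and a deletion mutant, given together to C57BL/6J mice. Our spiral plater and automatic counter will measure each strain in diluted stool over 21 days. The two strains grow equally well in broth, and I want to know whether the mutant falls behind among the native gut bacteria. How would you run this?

Your ratios come from yeast that survive bacterial competition and reach the plate. Antibiotics weaken that competition, while small, diluted volumes miss sparse survivors. Pilot the marked wild type across several cages on chow and plain water, gavaging 10⁸ cells once. Spread undiluted homogenates over several plates, including cecum on day 21. Cecal carriage near 10³ CFU/g can last three weeks, but only one facility supports this. Unexplained clearance within 2–6 days occurs elsewhere. Mix strains only if most mice plateau and remain positive while saline controls stay negative, since losing both strains leaves no ratio.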